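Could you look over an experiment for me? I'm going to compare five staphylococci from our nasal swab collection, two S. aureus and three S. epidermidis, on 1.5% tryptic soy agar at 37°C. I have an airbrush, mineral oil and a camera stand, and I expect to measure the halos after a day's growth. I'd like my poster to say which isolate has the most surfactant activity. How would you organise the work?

The isolate with the widest halo need not have the most active colony extract. On your medium and at your temperature, S. epidermidis L0021-06 outdoes S. aureus L0021-02 by halo, while the S. aureus extract does better in a drop-spreading assay. Your own five may or may not behave like that pair, so measure both properties before writing the headline.

1. Start three independent overnight cultures of each isolate in tryptic soy broth, making fifteen in all. Spot 5 µL of each on three parallel sets of plates and grow them at 37°C. Only one set will be sprayed.

2. At 18 hours, take the first set and rinse the colonies with water. Suspend each in 500 µL of sterile water and vortex for 10 seconds.

3. Set 20 µL of each extract on Parafilm M, together with control drops of water and 1% SDS. After one minute, measure every diameter. More active extracts make wider drops. This is the addition that matters most, because it can change which isolate comes first.

4. At 24 hours, give the second set a fine mist of mineral oil. Photograph the plates without delay and measure the halos from the images.

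5. Also at 24 hours, suspend unrinsed colonies from the third set, adjust them to a common optical density and test them as in step 3. The known reversal involves rinsed colonies that are younger than the sprayed ones, and it isn't settled whether it holds without rinsing once age and biomass are matched.

6. Draw up separate rankings for halos and drops, showing the variation among cultures. If isolates trade places by more than that variation, retain both lists. Neither has been established as the truer guide to surfactant production.

On the poster, put the rankings side by side, and word each claim as "largest oil halo" or "most active extract by drop spreading", with the extract preparation stated.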